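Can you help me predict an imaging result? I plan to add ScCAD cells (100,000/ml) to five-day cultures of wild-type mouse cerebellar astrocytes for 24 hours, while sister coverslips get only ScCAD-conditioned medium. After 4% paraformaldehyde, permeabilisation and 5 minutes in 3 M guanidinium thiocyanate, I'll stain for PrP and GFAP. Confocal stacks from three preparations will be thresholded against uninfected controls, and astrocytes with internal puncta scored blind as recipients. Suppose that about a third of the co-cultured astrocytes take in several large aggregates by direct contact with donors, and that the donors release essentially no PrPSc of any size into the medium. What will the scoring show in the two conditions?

The donors are themselves full of PrPSc, so one lying on an astrocyte could resemble uptake in a projected image. You are scoring internal puncta in confocal stacks, though, and several large aggregates within a GFAP-positive cell should be readily distinguishable from an overlying donor. Guanidinium exposes their epitopes, and thresholding against uninfected controls accounts for normal PrP.

Expect roughly a third of the co-cultured astrocytes to score as recipients, each with several bright internal puncta. The conditioned-medium coverslips should sit at the uninfected background, near zero, because that medium supplies essentially no PrPSc to take up. This contrast is what contact-dependent transfer over 24 hours would look like.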